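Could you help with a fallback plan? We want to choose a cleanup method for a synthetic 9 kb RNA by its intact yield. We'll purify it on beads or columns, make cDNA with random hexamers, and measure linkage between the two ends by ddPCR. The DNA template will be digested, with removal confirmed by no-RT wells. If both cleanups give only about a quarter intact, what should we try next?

Leftover template is the usual worry, but your digestion and no-RT wells cover that. I would look at the copying that comes between your sample and your count. Whenever one long molecule is copied in pieces that can separate, the count reports breaks that the original never had.

Hexamers start cDNAs all along your RNA, so its two ends can reach different droplets. Both cleanups could look poor, and you might abandon a perfectly good one.

Before trying a third, try one-step RT-ddPCR, which copies the RNA inside the droplets, and apply a Poisson correction for ends that share a droplet by chance. On purified synthetic RNA this can nearly match electrophoresis even at 9 kb, where two-step with hexamers or oligo(dT) can lose much of the linkage. One-step can also undercount, and labs disagree for reasons nobody knows. Measure one aliquot by electrophoresis, run it through both workflows, and rank your cleanups only with a workflow that comes close to that value.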